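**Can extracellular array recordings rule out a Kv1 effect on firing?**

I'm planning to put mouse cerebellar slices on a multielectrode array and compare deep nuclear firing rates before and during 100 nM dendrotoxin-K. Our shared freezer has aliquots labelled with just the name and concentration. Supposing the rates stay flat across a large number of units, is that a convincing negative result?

Not with undated aliquots. Frozen dendrotoxin, even properly prepared, seems to lose strength over weeks in mouse cerebellar slice work, and more units cannot compensate for weak block. Your null would need a positive control or confirmation with fresh toxin.

For a control, patch several principal neurons and compare averaged spikes at matched interspike voltage. Deep nuclear threshold shifts average only about 1.5 to 4 mV, with principal cells at the upper end, so reduced ones are easily missed.

I would simply make new stock, date it, and run the arrays within roughly four weeks.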